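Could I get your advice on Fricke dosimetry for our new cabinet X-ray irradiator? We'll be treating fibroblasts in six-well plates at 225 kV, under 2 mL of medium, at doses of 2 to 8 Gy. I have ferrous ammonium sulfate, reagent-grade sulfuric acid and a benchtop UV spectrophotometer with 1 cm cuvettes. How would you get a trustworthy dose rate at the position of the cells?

I'd irradiate 2 mL of Fricke solution per well in your actual plates, matching the lid, shelf, filter and backscatter. Calibrate at 40 to 200 Gy, because 2 to 8 Gy gives too little absorbance.

- For one liter, add 22 mL of concentrated sulfuric acid slowly to about 800 mL of ultrapure water. Cool, add 0.39 g of ferrous ammonium sulfate hexahydrate and 0.06 g of sodium chloride, and make up to volume. Keep it air-saturated and dark.
- Run five exposure times in triplicate. Polystyrene can disturb the response, so prerinse wells with the solution and give unirradiated blanks the same contact time.
- Read at 304 nm in semi-micro quartz cuvettes near 25 °C, since absorbance rises about 0.7% per degree.
- Multiply net absorbance by about 295 to get Gy. This assumes a yield of 1.5 µmol/J, slightly below the cobalt-60 value, and an absorption coefficient of 2,200 L/(mol cm).
- Take the dose rate from the slope against time, which separates out tube ramp-up.

Expect roughly 5% uncertainty, and read wells separately to check uniformity. If a batch without chloride gives a higher slope, suspect organic impurities and try cleaner glassware or purer acid.

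Cross-check with an ion chamber calibrated for your beam quality if you can borrow one. Radiochromic film is better for mapping the field at your working doses.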